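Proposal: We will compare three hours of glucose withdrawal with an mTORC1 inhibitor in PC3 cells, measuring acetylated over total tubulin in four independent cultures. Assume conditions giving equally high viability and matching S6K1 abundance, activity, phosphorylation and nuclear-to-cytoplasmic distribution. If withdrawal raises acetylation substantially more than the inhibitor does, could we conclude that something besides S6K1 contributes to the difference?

Review: Most readers will ask whether the starved cells are dying, but viability is equally high in both arms.

More interesting is the assumption that a drug and a stress do the same thing to a protein. This fails when the drug disturbs some additional property, whose effects then get misassigned. PF-4708671, for example, blocks S6K1 catalysis but raises Thr389 phosphorylation, while stress lowers both. It may thereby remove a non-catalytic contribution to acetylation.

Such an error needs the kinase to be in different states under the two treatments. You specify the same amount, activity, phosphorylation and location, which is the proper basis for treating them as equivalent for S6K1. Your reading would therefore stand. Compare the ratios as planned, and report that the treatments differ in some further influence on acetylation, which remains to be identified.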